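An inactive tagged fragment seems to prove that shortening a protein destroys its function. Yet a peptide of about twenty residues can apparently work fully until the tag is added, possibly because the tag disrupts folding or binding.

Similarly, doubled NMR peaks can suggest that a carrier protein naturally has two shapes, when a reference label on its mobile arm is responsible, probably by sticking in two positions. Both times, the label's effect is credited to the protein.

Exercise

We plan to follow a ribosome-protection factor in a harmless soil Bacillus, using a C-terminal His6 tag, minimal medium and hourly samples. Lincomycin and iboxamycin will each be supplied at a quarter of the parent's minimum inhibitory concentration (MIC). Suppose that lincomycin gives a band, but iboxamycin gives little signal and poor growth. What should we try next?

Solution

The doses suit an unmodified molecule, but we are observing a modified one, whose added residues could obstruct its work. Like the inactive fragment, the faint band might reflect the tag: poorly protected cells could stop making protein, so that iboxamycin is wrongly called a weak inducer. This is only a suspicion here, although tagging a Bacillus subtilis factor can preserve resistance to one drug while reducing resistance to its analogue eightfold.

Measure both drugs' MICs in parent, tagged strain and knockout together. If the tagged strain is nearly as sensitive as the knockout, redesign it. If substantial protection remains, keep it and repeat growth curves and blots at doses extending below 1% of its own MICs. If overdosing was responsible, the band should strengthen as growth recovers.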